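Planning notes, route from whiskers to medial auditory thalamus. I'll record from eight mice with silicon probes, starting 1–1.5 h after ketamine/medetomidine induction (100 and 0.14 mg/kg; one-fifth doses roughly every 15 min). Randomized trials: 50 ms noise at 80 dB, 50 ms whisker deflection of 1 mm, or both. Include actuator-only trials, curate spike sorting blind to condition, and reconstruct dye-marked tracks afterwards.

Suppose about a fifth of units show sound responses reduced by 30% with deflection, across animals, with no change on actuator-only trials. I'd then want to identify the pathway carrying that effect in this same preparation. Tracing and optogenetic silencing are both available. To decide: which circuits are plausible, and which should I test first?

The obvious reading is that whisker input recruits inhibition at or before the auditory thalamus. The actuator-only trials argue against a noise artefact.

Could anaesthesia undo this? Ketamine and medetomidine alter thalamic state, and depth will cycle with top-ups, but randomization spreads that drift equally across trial types. The effect could differ in awake mice. However, I'm asking which pathway carries it in this same preparation, and a whisker-dependent reduction still needs a real anatomical route.

These routes are plausible:

- Barrel cortex (S1) could drive inhibitory neurons in the lateral shell of the inferior colliculus, suppressing the thalamus directly or reducing its auditory input.
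- S1 could recruit the thalamic reticular nucleus or zona incerta.
- Trigeminal nuclei could bypass cortex through the colliculus, zona incerta or dorsal cochlear nucleus.

Silencing S1 is the best first test, since it is accessible and splits these candidates. I'll interleave light and no-light trials, confirm silencing, include opsin-free controls, and compare combined with sound-only responses within each light condition. If suppression disappears, I'll trace S1 outputs against inhibitory inputs to the recorded region, then silence the candidate relays, starting with the collicular shell. If it persists, I'll move to the trigeminal projections. Partial loss would suggest that both contribute.

The suppression holds as a circuit effect worth mapping, so I'll keep the anaesthetic regimen and start with S1.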